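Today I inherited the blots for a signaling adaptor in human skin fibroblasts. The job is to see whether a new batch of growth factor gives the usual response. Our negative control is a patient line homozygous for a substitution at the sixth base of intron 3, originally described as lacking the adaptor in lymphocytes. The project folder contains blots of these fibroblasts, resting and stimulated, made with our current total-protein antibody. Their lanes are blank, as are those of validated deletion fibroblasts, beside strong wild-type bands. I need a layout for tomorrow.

The usual approach is to take the line described as protein-negative and expect empty lanes. Its flaw is that absence in one cell type need not hold in another when a splice donor is only weakened. The coding exons remain, and normal splicing or an in-frame skip can yield protein. If the lymphocyte description were all I had, I would plan for a band and test these cells against a deletion.

However, the folder already holds that test. It covers these fibroblasts, our antibody and both treatment conditions, and it measures total protein. I am not extrapolating from lymphocytes at all. A blank is the right prediction, and I can use the patient line without validating it again.

First, I will confirm the vial labels and use wild-type and patient cultures at matching density. Each line gets an untreated dish, a dish with the old growth factor and a dish with the new batch, at our standard dose and time.

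Next, I will lyse directly in denaturing buffer and load equal amounts of the six samples on two gels. One membrane gets the total antibody and the other gets the phosphospecific antibody, so neither probe can hinder the other. I will record a loading stain for each and keep the exposures below saturation.

Then I will normalize each wild-type band to its loading stain, divide phosphorylated by total signal, and compare the two batches. I expect no specific adaptor band in any patient lane. If one turns up, I will look first for spillover or a culture mix-up, since it would contradict an established result in this same assay.

In my write-up, I will describe the adaptor as undetectable in these fibroblasts with this antibody. I would reopen the question if we changed cell type or antibody, but tomorrow's run changes neither.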